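Comparing two lines of malaria parasite is supposed to tell us which protein sticks infected blood cells to uninfected ones. Keep whatever only the sticky line makes, you might say. But the real adhesin can be faintly transcribed in both lines, so you discard it and pursue a variant that may merely accompany it.

Notice what happened. We turned an expectation into a condition of admission, and the exception never got tested. Let's take that into genomics.

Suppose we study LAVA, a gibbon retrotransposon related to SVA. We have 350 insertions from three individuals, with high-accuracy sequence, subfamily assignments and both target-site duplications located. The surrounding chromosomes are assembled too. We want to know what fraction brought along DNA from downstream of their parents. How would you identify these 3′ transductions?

Many of you will propose at least 30 bases, mapping to one locus. That single locus is our sticky-line-only protein again, and the length rule excludes a further class. If LAVA has real events of either kind, our fraction falls short.

We know that human SVA does. Its transductions can be about nine bases, often simply the parent's target-site duplication, and siblings in the reference can give longer ones several hits. For LAVA this is a suspicion, so test the rejects. Use shared variants to shortlist parents, then ask whether each short extra matches right after a parent's tail. Repeat with unrelated flanks, which should match much less often if the events are real. Then inspect the multiple hits. Remove those trailed by poly(A), or sitting with a LAVA inside one pair of duplications, and see whether a single original locus remains.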